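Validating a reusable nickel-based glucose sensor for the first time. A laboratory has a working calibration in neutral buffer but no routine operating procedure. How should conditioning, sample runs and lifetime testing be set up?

Build the procedure around your existing calibration settings, with a check standard deciding when the electrode is fit to use. Test at least three independently made electrodes, and fix the acceptance limits beforehand.

Condition new electrodes in 0.1 M NaOH, cycling from 0 to +0.65 V versus Ag/AgCl at 50 mV/s until successive nickel peaks agree within 2 to 3%, typically 20 to 50 cycles. Rinse, then repeat the measurement in neutral buffer until the blank settles. If your calibration used another pretreatment, keep that.

Each day, run a blank and five standards, then samples in triplicate, with a blank and midrange check every five to ten samples. Hold timing, temperature, pH and buffer strength constant, since nickel's response depends on available hydroxide. If a check misses by over 10%, recondition, recalibrate and repeat the affected samples. Aim for repeatability within 5% and spike recoveries of 90 to 110%, using standard addition if the matrix interferes. Test likely interferents, and compare some samples with an enzymatic assay.

If your sensor makes its hydroxide by pulsing platinum negative, try holding about −0.2 V for 60 seconds after each scan. This can limit fading, probably by releasing gluconate from the nickel, whereas 0 to +0.2 V can worsen it. Compare drift at your highest standard with and without the hold, and recalibrate if you adopt it.

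For lifetime, run 50 to 100 consecutive readings at low and high glucose, and test separate stored electrodes weekly to distinguish wear from aging. Retire an electrode when reconditioning cannot restore 80% of its initial sensitivity. Log nickel peak charge too: falling sensitivity with steady charge suggests fouling, while both falling suggests lost or inactive nickel.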